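A macrophage staining panel is meant to tell you how many of a tissue's immune cells are macrophages. In inflamed mouse skin, though, cells bearing the neutrophil marker Ly6G, probably of a different origin, can display several of the panel's markers. Leave out Ly6G and you overcount macrophages, crediting them with work that other cells do.

Now take a zebrafish heart, with a fluorescent reporter for pacemaker cells. It also lights up cells of the heart's outer covering. In one double mutant these gather on and in the atrial wall, and you see an enlarged pacemaker where there is none.

In both cases, a label earns its reputation in one setting and meets additional cell types in another. With that in mind, consider this plan.

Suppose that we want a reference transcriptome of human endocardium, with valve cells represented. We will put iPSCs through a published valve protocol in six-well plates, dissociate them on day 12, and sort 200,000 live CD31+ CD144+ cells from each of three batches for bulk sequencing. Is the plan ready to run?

Notice that two markers alone decide who gets in. Their agreement is no comfort if another population has both. Here the endocardium is our macrophage or pacemaker, and the uninvited population is vascular endothelium, which valve protocols also produce. Our reference would overstate vascular genes and understate endocardial ones.

So we need further identifiers, and unlike the microscopist, who can stain fixed tissue, we need them on living cells. Which ones work is something you have to know. Within the CD144+ gate, collect LEPR+ CLDN5− cells and exclude the vascular CLDN5+ cells, using antibodies that bind outside the membrane. You may be tempted by the classic marker NPR3, but it picks out chamber endocardium and would discard the valve cells. This sort is still thinly tested, so pilot it, and sequence once qPCR shows more ADGRG6 and less PDGFB than in the excluded cells.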